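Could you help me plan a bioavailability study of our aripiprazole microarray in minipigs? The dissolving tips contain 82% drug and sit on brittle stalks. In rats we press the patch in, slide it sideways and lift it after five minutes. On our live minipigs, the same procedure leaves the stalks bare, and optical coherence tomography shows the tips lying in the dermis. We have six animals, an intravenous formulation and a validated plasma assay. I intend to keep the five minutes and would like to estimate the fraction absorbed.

A microarray forms a depot only from tips that enter the skin and part from the backing before it is lifted. When separation depends on hydration, tips rich in poorly soluble drug can need days in living minipigs, and a rodent schedule can remove nearly the whole dose. Your tips break off mechanically, and you have seen them in the dermis of the live target species. Longer wear has nothing further to transfer, so keep the five minutes and run an ordinary bioavailability study.

1. Assay unused patches from the study batch to establish the loaded dose.
2. Give each animal the intravenous reference, collect a full plasma profile, and allow the drug to wash out. Doing this first keeps the depot from contaminating the reference curve.
3. Apply the patches with your existing procedure, at the body site you imaged.
4. Assay the used backings and surface wipes for the mass balance. Load minus recovered drug gives an upper bound on delivery.
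5. Draw plasma before dosing, several times on the first day, daily for a week and then weekly until drug is no longer quantifiable. The duration may differ from that in rats.
6. Calculate each area under the plasma curve, or AUC, by the trapezoidal rule. Extrapolate the tail only where the terminal slope is well defined.
7. For each animal, calculate F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose). This assumes that clearance is the same for both doses. Multiply F by the load to obtain the amount absorbed.
8. At the end, assay the application-site skin for drug that was deposited but remains unabsorbed.

Report the individual values with their mean and spread, along with any skin reactions. All six animals can receive the same application, and no additional wear-time groups are needed.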